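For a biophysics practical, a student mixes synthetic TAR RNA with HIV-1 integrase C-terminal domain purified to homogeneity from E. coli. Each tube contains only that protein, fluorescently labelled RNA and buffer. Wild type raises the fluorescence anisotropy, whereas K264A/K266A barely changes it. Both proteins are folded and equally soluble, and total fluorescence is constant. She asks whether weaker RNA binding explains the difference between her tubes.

The usual reading attributes the mutant's behaviour to lost RNA binding, which fails for maturation phenotypes because the same residues also bind INI1/SMARCB1. These tubes contain no INI1, however, and her question concerns only the tubes, so the usual reading holds.

Bound RNA tumbles more slowly. With constant brightness, anisotropy is the weighted average r = (1 − f)r_free + f × r_bound. The bound fraction is therefore f = (r − r_free)/(r_bound − r_free). She can take the endpoints from RNA alone and saturating wild type, plot f against protein concentration, and report weaker RNA binding.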